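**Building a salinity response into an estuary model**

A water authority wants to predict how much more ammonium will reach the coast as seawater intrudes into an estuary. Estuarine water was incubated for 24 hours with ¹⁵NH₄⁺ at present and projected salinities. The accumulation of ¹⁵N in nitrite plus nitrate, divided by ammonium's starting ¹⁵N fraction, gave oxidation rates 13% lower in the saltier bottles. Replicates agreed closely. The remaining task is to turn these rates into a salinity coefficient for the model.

It is tempting to enter 0.87, but these data do not yet show that the coefficient differs from 1. The community continually regenerates unlabeled ammonium, lowering the pool's ¹⁵N fraction, F. Consequently:

Apparent rate ≈ true rate × (time-averaged F / initial F).

If extra salt speeds ammonium turnover enough to make average F 13% lower than in controls, the entire difference appears with no change in oxidation. Replicates share this error, and straight time courses scarcely test for it. An exponential halving of F lowers the estimate by about 28% while leaving r² near 0.99.

Obtain the coefficient as follows.

1. At each salinity, prepare bottles with ¹⁵NH₄⁺ plus unlabeled nitrite, and partners with ¹⁵NO₂⁻ plus unlabeled ammonium. Match the additions, for example 1 µM each in nutrient-rich water.
2. At zero and about three later times, measure concentrations and ¹⁵N fractions of nitrite and nitrate. Remove nitrite with sulfamic acid before analyzing nitrate.
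3. Where possible, follow F in the ammonium-labeled bottles and divide product accumulation by its time average.
4. In the partner bottles, ammonia oxidation supplies unlabeled nitrite, so F is irrelevant. With f as nitrite's mean ¹⁵N fraction over an interval Δt, calculate:
   - Nitrite oxidation = Δ[¹⁵NO₃⁻] / (f × Δt).
   - Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.
5. Confirm that ¹⁵N leaving nitrite appears in nitrate, because the equations allow no other nitrite sources or sinks. They may also be insensitive if oxidation is very slow relative to the nitrite pool.
6. If ammonium is subsaturating or differs between salinities, also compare first-order constants, calculated as rate divided by ammonium concentration.
7. Calculate the ratio between salinities by each method. Disagreement signals a treatment-dependent bias.

Adopt a reduced coefficient only if the decrease survives correction or the nitrite-based estimate. No general correction factor is established. Until you have those measurements, run the model with no salinity effect as well, and describe any predicted extra export as unconfirmed.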